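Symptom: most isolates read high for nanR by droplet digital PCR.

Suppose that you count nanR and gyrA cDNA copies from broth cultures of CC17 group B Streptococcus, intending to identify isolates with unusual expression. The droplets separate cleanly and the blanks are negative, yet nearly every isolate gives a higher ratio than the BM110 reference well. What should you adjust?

The usual response is to remake the reference RNA, but a fresh preparation will read low too. BM110 really does contain less nanR mRNA than most of CC17. It lacks SagCOH1II, the restriction-modification system that keeps plasmids out and lifts nanR through methylation in about 90% of the lineage. Absolute counting cannot correct an unrepresentative reference.

Test the reference and isolates for the system by PCR, including COH1 as a known positive. Group the ratios by carriage, run COH1 RNA from a matched culture, and recalculate against COH1.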